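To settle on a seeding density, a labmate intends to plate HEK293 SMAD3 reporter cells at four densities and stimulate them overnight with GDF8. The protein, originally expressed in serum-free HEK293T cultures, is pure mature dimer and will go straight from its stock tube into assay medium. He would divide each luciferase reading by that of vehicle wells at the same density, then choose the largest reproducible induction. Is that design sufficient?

Yes, it is. The protein's origin brings one concern to mind: partially purified, serum-free HEK293T medium stimulates these reporters after acid activation, even if the producer cells carried only empty vector. Experiments on that material need an identically treated empty-vector preparation to avoid overstating GDF8 activity.

His ligand, however, is already pure and mature, and it undergoes no activation. No crude medium fraction is being exposed to acid, so that background has no way to arise. Vehicle wells are the right baseline. He should run the plate as designed and adopt the density with the best reproducible induction.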